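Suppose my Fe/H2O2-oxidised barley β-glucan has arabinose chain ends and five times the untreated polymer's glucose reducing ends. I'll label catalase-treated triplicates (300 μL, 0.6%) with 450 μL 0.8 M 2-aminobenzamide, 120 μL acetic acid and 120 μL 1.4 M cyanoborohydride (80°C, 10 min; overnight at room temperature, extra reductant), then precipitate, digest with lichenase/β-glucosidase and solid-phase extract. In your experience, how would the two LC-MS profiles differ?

Reductive amination puts one 2-aminobenzamide on each reducing end. Lichenase and β-glucosidase then cut the chains down, but the ends they create come too late to be labelled. Extraction removes most of the free glucose, so you are left looking at short, tagged pieces of the original termini.

Could the hot acetic acid make extra ends while the label is present? It comes to about 12% of the mixture, probably around pH 3, and β-glucopyranoside bonds normally need strong acid and prolonged heating to hydrolyse appreciably. At a rough estimate, ten minutes at 80°C would break one bond in a hundred thousand, against something like one existing end per thousand residues. The night at room temperature adds little, and both samples get the same treatment. That won't blur a fivefold difference.

So I'd expect the untreated polymer to give a small set of weak peaks from tagged glucose and short gluco-oligosaccharides, with protonated ions at m/z 301, 463, 625 and so on, depending on how far digestion goes. The oxidised sample should give that same series at roughly five times the summed area, although individual peak ratios may vary. It should also show a second series ending in tagged arabinose, 30 Da lighter, such as m/z 433 and 595, which would be essentially absent from the control. In MS/MS, these should lose glucose units to leave tagged pentose at m/z 271.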